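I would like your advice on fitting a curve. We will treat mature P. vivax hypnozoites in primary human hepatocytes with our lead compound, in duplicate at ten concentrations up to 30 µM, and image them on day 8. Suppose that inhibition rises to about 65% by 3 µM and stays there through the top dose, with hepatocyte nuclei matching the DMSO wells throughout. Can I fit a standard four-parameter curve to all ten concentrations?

Yes, you can use them all. High-dose points need special handling in this assay when the compound reduces host nuclei and parasite counts climb back up, bending the inhibition curve into a bell. Your nuclei match the controls at every concentration and your inhibition holds level, so there is nothing to exclude.

Fit the usual sigmoid with the upper plateau free to vary. Report the EC50 together with the maximum inhibition of about 65%, and confirm the result in an independent run as you would for any hit.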